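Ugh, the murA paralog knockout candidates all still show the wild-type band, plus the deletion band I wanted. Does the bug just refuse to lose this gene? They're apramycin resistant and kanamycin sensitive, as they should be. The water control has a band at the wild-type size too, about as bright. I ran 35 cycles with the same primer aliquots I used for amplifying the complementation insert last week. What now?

Probably not. With an equally bright band in the water control, your PCR is contaminated, so the wild-type band tells you nothing yet. Last week's complementation insert is the likely source, carried in through the primer aliquots. The deletion band and resistance pattern both suggest you have your knockouts.

Repeat with fresh primers, water, buffer and polymerase, using filter tips and pipettes that haven't handled PCR products. Wipe the bench with 10% bleach, make fresh templates and drop to 25 to 30 cycles. Ideally, put at least one primer outside the complementation insert so that it can't amplify. Include water and parental DNA, adding the parent last.

If the water is blank and only the deletion band remains, confirm both junctions and carry on. A primer pair inside the deleted region should also give nothing.

If the wild-type band survives with clean controls, restreak through single colonies on apramycin, from spores if your organism makes them, as you may have a mixture. Only if it persists after that would I suspect a duplication preserving an essential gene. Check that by sequencing coverage, or by repeating the deletion with a second copy supplied.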